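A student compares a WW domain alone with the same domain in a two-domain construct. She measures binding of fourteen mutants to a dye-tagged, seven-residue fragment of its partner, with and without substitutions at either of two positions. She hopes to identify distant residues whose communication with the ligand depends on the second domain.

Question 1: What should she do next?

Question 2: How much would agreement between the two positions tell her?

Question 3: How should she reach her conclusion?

Answer 1: She should repeat the measurements in both constructs using a fragment lengthened with native sequence, even if it binds equally tightly.

Answer 2: It would not settle the matter, because both positions share one short, tagged ligand. Strong distal couplings found at both can still disappear on lengthening, bringing the maps closer.

Answer 3: She should calculate each coupling as RT ln of the product of the single-mutant Kd values divided by the product of the wild-type and double-mutant values. Construct differences exceeding error at both lengths implicate the second domain. Those that vanish are ligand-specific.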